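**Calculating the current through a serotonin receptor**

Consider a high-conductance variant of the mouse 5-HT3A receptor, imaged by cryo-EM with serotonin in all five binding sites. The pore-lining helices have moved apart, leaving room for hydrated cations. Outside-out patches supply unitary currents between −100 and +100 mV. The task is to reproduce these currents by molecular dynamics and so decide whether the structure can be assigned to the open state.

A pore conducts only the ions that reach it. Restraining the deposited model can preserve constricted extracellular fenestrations, giving spurious rectification and a fraction of the true inward current.

Therefore, first simulate several serotonin-bound copies for roughly a microsecond each, without backbone restraints or voltage. Brief equilibration misses the slow widening. After the geometry stabilizes, select two or more typical snapshots with open, wet pores, and use these as the backbone restraint targets (5 kcal/mol/Å²) under voltage. The procedure is not widely tested and can overestimate outward flow, so check each direction against the patches.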